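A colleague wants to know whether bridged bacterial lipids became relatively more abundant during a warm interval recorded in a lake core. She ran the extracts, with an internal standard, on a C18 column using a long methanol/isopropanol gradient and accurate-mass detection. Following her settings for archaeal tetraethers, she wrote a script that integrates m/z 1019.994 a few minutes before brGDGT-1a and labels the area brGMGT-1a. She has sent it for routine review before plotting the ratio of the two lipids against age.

**Review.** The retention window must change before anything is plotted. Bridged isoprenoid tetraethers do precede their unbridged equivalents on C18, but brGMGT-1a should be sought just behind brGDGT-1a. As written, the script is likely to integrate background or another compound, and the resulting curve could be mistaken for a climate signal.

I recommend reprocessing as follows.

1. Locate brGDGT-1a at m/z 1022.010 for each depth, and measure retention from its apex.
2. Search m/z 1019.994 in the next minute, including the brGDGT-1a tail. Look for two maxima, delayed by about 0.4 and 0.7 minutes, and then check the full chromatogram for other candidates.
3. Use a mass tolerance near 3 ppm. The lipids may overlap, and brGMGT-1a carrying two carbon-13 atoms falls only about 9 ppm below brGDGT-1a, so it could inflate the denominator.
4. Obtain MS/MS on each candidate, including anything the original script selected. Ready loss of an entire alkyl chain indicates an unbridged lipid, while suppression of that loss supports a bridge. Mass and position cannot settle this, because brGDGT-1b has the same formula.
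5. Analyse a characterised extract containing brGMGTs in both separation modes. Check that the distributions agree, and record the delays on this gradient. The suggested timings come from marine particulate material on a single method and may shift here.
6. Include both confirmed peaks, without matching either to a particular normal-phase isomer. Add the protonated, ammonium and sodium ion areas where present, and divide by the internal standard area. Treat brGDGT-1a the same way.

She can then compare the ratio inside and outside the warm interval. The axis should be labelled as a peak area ratio, since a true abundance ratio requires response factors. Any more highly methylated brGMGTs will need their own verification before they join the record.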